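In CD4-expressing human 293T cells, the HIV-1 protein Vpu stops countering the antiviral protein tetherin when its docking motif for the ubiquitin ligase receptor β-TrCP is mutated, or when a receptor fragment (β-TrCP1ΔF) is overexpressed, yet the activity survives siRNA knockdown of either β-TrCP paralog.

Treating mutant and fragment as independent proof of ligase dependence overstates the evidence. Both act on the same motif, so they establish only motif dependence.

Surviving knockdown does not prove independence either, and this example is disputed. Activity survives siRNA against both paralogs in 293T and HeLa-derived TZM-bl cells. But stable knockdown severely impairs it in 293T cells and prevents surface tetherin removal in THP-1 cells. In 293FT cells, double knockout lowers activity to about the mutant's level, and adding back β-TrCP2 restores it. Possibly siRNA leaves enough ligase to do the job, which fits the knockout result. Alternatively, mutant and fragment might exclude another motif-binding partner.

Results differ between labs for unexplained reasons, so check your own cells:

1. Knock down both paralogs, separately and together. One workable recipe is 50 pmol of each siRNA on two consecutive days, harvesting 48 hours later. Measure depletion, preferably as protein, and confirm that a known ligase-dependent process fails.
2. Compare wild-type protein, motif mutant and no protein under each knockdown and control siRNA. Divide by each condition's no-protein readout, since knockdown alone can shift baselines, for example doubling surface CD4.
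3. Measure function and the target's surface and total abundance separately. Knockdown can stop tetherin depletion while only weakening its removal from the surface.

If wild-type activity falls to the mutant's level, confirm dependence by rescue with siRNA-resistant receptor. If it stays higher, write "persists after knockdown" and give its size. Do not infer independence, even if the control process fails.

The first thing to try then is double knockout with add-back. Again compare wild type with mutant, since leftover activity may be motif-independent. A fall to the mutant's level that add-back reverses shows that the motif-dependent activity needs the ligase in those cells. A remaining advantage over the mutant supports a ligase-independent role for the motif.

Mutant and fragment give the right answer for Vpu's removal of surface CD4, where β-TrCP2 knockdown agrees with both. A well-expressed mutant also suffices if you ask only whether the motif is needed.

Whether the mismatch extends to primary cells, other motif-bearing proteins or other truncated receptors isn't established. There too, write "requires an intact motif" when you have only mutant and fragment data, and test the endogenous ligase before claiming more.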